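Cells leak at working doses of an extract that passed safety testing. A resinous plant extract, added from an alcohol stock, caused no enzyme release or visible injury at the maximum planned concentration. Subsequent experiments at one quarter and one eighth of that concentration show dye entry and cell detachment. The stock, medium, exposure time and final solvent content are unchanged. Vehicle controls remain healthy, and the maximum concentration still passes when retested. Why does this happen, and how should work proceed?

Most likely, the resin precipitates or sticks to the plastic at the highest concentration, while lower doses stay finely dispersed and deliver more to the cells. Damage can then peak at intermediate doses, though this explanation needs checking for your extract. The extract may also inhibit the release enzyme, giving a false pass, although that alone wouldn't explain the healthy appearance.

Treat the injury as real. Run a twofold series from the maximum down to 1/128 on one plate, measuring dye entry, attached cell counts and enzyme release together. Include vehicle and full-lysis controls and every planned exposure time, since longer exposures can injure at lower doses. Don't let a healthy MTT signal overrule leakage, as it can stay high early on.

Inspect cell-free dilutions for droplets or deposits, and read their absorbance before and after a brief, slow spin. A percentage loss that rises with dose indicates precipitation. Compare their supernatants by HPLC if possible. Add extract to cell lysate to test for enzyme inhibition.

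Prepare each dose separately in alcohol, adding equal volumes to warm medium with rapid mixing. Work at tested doses below the lowest damaging concentration, in a range that stays dissolved, and stop using the maximum as evidence of safety, even with the precipitate removed.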